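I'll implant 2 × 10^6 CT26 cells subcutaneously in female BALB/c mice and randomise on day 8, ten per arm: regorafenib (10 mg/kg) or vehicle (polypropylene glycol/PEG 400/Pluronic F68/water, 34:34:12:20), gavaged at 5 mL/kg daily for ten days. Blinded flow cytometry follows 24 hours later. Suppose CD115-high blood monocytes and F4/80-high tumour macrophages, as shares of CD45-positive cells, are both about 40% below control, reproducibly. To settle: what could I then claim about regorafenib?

A vehicle this rich in glycols and surfactant could affect myeloid cells, as could the stress of daily gavage. Both arms receive the same 100 µL or so on the same schedule, though, so any shift in baseline is shared. To create a 40% gap, the vehicle would have to act very differently when the drug is present, and there is little reason to expect that.

The denominator need not cancel so neatly. For other leukocytes alone to dilute these populations by 40%, total CD45-positive cells would have to rise by about two thirds. That is unlikely in blood, where restraining CT26 should, if anything, reduce tumour-driven granulocytosis. Lymphocyte influx could contribute in the tumour, so claims about absolute numbers would need bead counts. CD115 staining also falls with warm or delayed handling, but processing the arms together should equalise that, and the F4/80 result does not depend on it.

You could claim that ten days of regorafenib at 10 mg/kg lowers the shares of CD115-high blood monocytes and F4/80-high tumour macrophages by about 40% relative to vehicle in CT26-bearing mice. That fits its known inhibition of CSF1R, although the experiment does not separate that mechanism from vascular effects or reduced tumour burden.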